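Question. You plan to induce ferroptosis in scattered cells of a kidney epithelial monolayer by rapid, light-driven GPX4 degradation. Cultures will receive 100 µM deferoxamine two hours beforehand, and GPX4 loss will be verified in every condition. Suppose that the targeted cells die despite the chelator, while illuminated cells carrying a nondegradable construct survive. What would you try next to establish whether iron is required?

Model answer. Light damage comes to mind first, but the illuminated controls survive.

More telling is that the inhibitor is supplied on one side of a membrane and needed on the other. Reagents that enter poorly make susceptible targets seem resistant. Thus a dye meant to exclude dead Halobacterium from PCR counts misses some, probably in part because their protein coat hinders entry.

Deferoxamine permeates poorly, so iron could be wrongly dismissed. In acutely triggered HeLa cultures it can protect only the neighbors, even with hours of pretreatment, probably because the targeted cells use internal iron.

Reports conflict, and kidney cells need their own test. Compare deferoxamine with membrane-permeable 2,2′-bipyridyl at 100 µM, present from 30–60 minutes before illumination. Include vehicle and unlit bipyridyl controls, and score targeted cells separately. If access is the problem, bipyridyl should rescue them.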